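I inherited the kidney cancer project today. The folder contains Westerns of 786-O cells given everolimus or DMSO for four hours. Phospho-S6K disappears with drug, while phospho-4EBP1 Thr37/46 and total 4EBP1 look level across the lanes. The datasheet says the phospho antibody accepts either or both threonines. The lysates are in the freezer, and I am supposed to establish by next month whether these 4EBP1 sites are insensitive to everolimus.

The S6K result tells me the drug reached its pathway. But what would I see if 4EBP1 lost just one of its two phosphates? It would still bind this antibody. A shrinking double form and a growing single form could add up to that level band, and repeating the blot would only remeasure the sum.

I need a number for each form. Both threonines sit on one tryptic peptide, so I will digest 150 µg of each lysate and add identical amounts of heavy singly and doubly phosphorylated standards. The Western antibody, coupled to beads, can collect both forms, and MALDI will resolve them by their 79.97 Da difference.

For each, I will divide endogenous/standard in everolimus by endogenous/standard in DMSO. Then I will divide by the change in an unmodified 4EBP1 peptide, captured separately with its own standard.

Cancellation is only a possibility so far. Replicate captures will show my noise, and I will call the sites insensitive at this dose only if neither form moves beyond it.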